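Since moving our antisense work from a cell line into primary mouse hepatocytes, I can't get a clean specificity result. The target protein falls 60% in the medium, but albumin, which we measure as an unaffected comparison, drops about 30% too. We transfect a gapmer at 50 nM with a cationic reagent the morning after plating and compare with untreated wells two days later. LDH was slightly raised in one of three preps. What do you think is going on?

Most likely you have real knockdown on top of general stress from the transfection. Primary hepatocytes tolerate cationic complexes less well than cell lines, and albumin secretion often falls well before LDH rises. Untreated wells can't separate these effects. If the 30% drop applies to secretion generally, your specific reduction is nearer 40 to 45%.

The next possibility is toxicity from the gapmer itself, through off-target RNase H cleavage or protein binding, especially with LNA or cEt wings. Third, treated wells may simply contain fewer cells. A late LDH sample misses early death if you changed the medium in between.

I would try dropping the reagent, since primary hepatocytes take up phosphorothioate gapmers well on their own. Add 0.1, 0.3, 1 and 3 µM once the cells have attached, and read at 72 hours. On the same plate, transfect at 5, 15 and 50 nM, scaling the reagent with the oligo and washing after four to six hours. Include a chemistry-matched non-targeting gapmer in both arms, plus reagent-only and untreated wells. Collect into fresh medium for the final 24 hours, so protein made before knockdown doesn't dilute the result, and measure target RNA and cell number too.

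If albumin falls with reagent alone or transfected control, but holds with free uptake, delivery is the problem and you can stay with free uptake. If it falls only with your gapmer by both routes, suspect the sequence and test a second against another site. If albumin per cell is normal, you are losing cells, so lower the dose and start with a confluent monolayer on collagen. Compare within each prep, because albumin output varies between isolations and declines in culture.

Should two independent gapmers both lower albumin in proportion to knockdown, check with siRNA and another secreted protein. Your target may really affect albumin, in which case you need a different comparator.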